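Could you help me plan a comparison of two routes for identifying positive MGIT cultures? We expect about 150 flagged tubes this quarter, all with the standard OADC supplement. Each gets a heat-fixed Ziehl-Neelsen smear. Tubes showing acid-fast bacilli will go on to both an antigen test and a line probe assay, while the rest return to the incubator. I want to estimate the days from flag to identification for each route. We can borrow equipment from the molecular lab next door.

Add a UV-C exposure between heat fixation and staining, because the smear decides when each tube enters your comparison. With heat alone, much of a broth smear washes off, even with albumin present. Something like a third of true positives can read negative, and their extra incubation would inflate both turnaround times. UV-C turns the medium's albumin into an adhesive, probably by cross-linking it.

1. Use the broth as it is. OADC supplies roughly 0.5% albumin, so you need no extra adhesive or centrifugation.
2. Under your usual containment, spread 30–50 µL thinly over a 1 cm circle and air-dry it completely.
3. Heat-fix at 65°C for 2 hours.
4. Irradiate the slides uncovered and smear side up for 10 minutes in a crosslinker at about 3.5 mW/cm². For another output, start near 2.1 J/cm², so that seconds equal 2,100 divided by irradiance in mW/cm². At least 4 hours under a closed biosafety cabinet's germicidal lamp also works.
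5. Stain as usual, still treating the slides as infectious.

Before enrolling tubes, test several exposure times in triplicate from one culture, pairing each slide with one shielded by dark paper. Code them and count bacilli in 100 fields at 1,000×. A retained film looks hazy, but so does cell-free medium, so rely on the counts. Adopt the shortest exposure that keeps plenty of well-stained cells.

Expect a darker red background with more debris and contaminants. The false-positive rate is unknown, so stain uninoculated medium alongside. UV can also weaken acid-fast staining, which means sparse cultures need their own check.

Then hold fixation constant, send each smear-positive tube down both routes, and record the flag, smear and identification times. Compare the routes within tubes, and include the fixation hours in the totals.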